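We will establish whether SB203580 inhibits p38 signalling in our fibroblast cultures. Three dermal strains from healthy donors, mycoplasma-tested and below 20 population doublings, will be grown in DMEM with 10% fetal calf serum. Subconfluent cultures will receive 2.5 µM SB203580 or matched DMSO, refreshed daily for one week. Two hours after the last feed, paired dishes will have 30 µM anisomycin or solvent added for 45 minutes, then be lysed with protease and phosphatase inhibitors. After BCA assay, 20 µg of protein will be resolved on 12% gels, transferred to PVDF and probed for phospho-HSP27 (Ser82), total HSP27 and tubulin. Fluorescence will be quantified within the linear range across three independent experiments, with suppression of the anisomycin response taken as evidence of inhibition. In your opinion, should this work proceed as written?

SB203580 occupies the ATP pocket of p38α and p38β, so p38 itself can remain phosphorylated while its activity is blocked. Measuring HSP27 Ser82, which is phosphorylated by the p38 substrate MK2, therefore tests the appropriate part of the pathway.

Because inhibition is reversible, my first concern would be losing the drug before stimulation. A wash or a change into inhibitor-free medium could restore activity quickly. You are adding anisomycin to dishes fed two hours earlier, however, so the inhibitor remains present throughout. Serum binding will reduce the free concentration somewhat, but 2.5 µM is within the usual effective range for cells, and daily replacement limits depletion. Fresh serum can itself stimulate signalling, but all dishes share that timing, and the solvent partners establish the baseline for each treatment.

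A week of treatment could also leave the cultures different in density or HSP27 abundance. Less HSP27 protein would give a weaker phosphorylation signal without any change in kinase activity. Your total HSP27 measurement distinguishes these possibilities, while tubulin and equal protein loading show whether abundance has shifted. Density might modify the size of the response, but in young, initially subconfluent fibroblasts it is unlikely to mimic strong suppression of such a powerful stimulus.

Anisomycin at 30 µM blocks translation and activates JNK as well as p38. Neither undermines the assay, because this phosphorylation uses existing proteins, HSP27 is stable over 45 minutes, and JNK is not a major route to Ser82. Other kinases, including protein kinase D, can modify that site, but the anisomycin response runs mainly through p38 and MK2. The inhibitor's other targets would matter more if you were attributing a growth phenotype to p38.

In my opinion, the work should proceed as written. I am confident that the risk of a misleading answer is low, and a reduced anisomycin response in phosphorylated relative to total HSP27 would be good evidence of pathway inhibition at the time sampled.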